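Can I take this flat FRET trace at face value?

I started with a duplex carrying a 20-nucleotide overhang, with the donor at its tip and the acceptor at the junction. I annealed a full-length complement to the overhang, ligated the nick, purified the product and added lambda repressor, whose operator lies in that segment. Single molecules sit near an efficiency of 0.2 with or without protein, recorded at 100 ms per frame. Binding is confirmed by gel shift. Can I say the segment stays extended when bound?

A flat, low signal arises when two active dyes remain well separated on the timescale of the camera. Efficiency follows E = 1/[1 + (r/R0)^6], where r is their separation and R0 is the Förster radius. Twenty base pairs span about 6.8 nm, so an R0 near 5.4 nm predicts roughly 0.2, as you observe.

That signal can be ambiguous for a flexible, single-stranded overhang. Its tip may loop toward part of the duplex away from the junction acceptor, and you would need to compare acceptor positions to see it. However, you paired and ligated your overhang. It is now continuous double helix, far shorter than the roughly 50 nm persistence length of duplex DNA, and lambda repressor does not fold its operator back on itself. There is no flexible tail to loop, so your present labels and the usual analysis will do.

1. Select spots with one donor and one acceptor, using single-step bleaching as a check. Confirm acceptor activity by direct excitation, and discard frames after bleaching.

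2. Correct for background, donor leakage and direct acceptor excitation. Calculate E = IA/(IA + γID), where IA and ID are the corrected acceptor and donor intensities and γ accounts for differences in detection efficiency and quantum yield.

3. Compare bare and bound samples in the same buffer, using enough repressor to occupy most operators under imaging conditions.

4. Inspect individual traces as well as the histogram, looking for opposing changes in the two channels.

5. Estimate separation with r = R0(1/E − 1)^(1/6). Treat it as approximate, since linkers, dye orientation and local environment all contribute.

If the traces remain flat, report that the segment stays extended on binding, with no change in separation detected at 100 ms resolution. A slight bend could fall within your uncertainty, but you do not need more constructs.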